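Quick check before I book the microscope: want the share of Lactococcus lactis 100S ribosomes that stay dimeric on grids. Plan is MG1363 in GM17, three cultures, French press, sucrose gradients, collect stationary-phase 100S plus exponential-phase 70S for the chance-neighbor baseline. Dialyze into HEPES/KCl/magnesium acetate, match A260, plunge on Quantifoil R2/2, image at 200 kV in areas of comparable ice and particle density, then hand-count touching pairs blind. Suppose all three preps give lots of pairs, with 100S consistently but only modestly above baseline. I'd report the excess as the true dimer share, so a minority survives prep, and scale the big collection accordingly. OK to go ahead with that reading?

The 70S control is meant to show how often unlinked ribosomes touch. Matched A260, ice and density make crowding comparable, but the control also has to remain monomeric until freezing, and it shows lots of pairs. What would stop those ribosomes from truly dimerizing? Nothing in the plan does. L. lactis uses a long hibernation promoting factor, HPF, which itself forms dimers and need not be absent from growing cells. A ribosome carrying it could sediment at 70S, then capture a vacant partner after fractionation, for instance during dialysis into magnesium buffer.

How much this happens here is unknown, but every such dimer would be subtracted as an accident. A modest excess could mean that both samples are rich in dimers, and replicate preparations would only repeat the error.

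The excess should not be reported as the true dimer share. Book a pilot with one change: align and classify pairs in both fractions, accepting those with a reproducible 30S–30S contact, since chance neighbors meet in varied orientations. Size the large collection from that direct count, treating the 70S fraction as a possible second source of dimers.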